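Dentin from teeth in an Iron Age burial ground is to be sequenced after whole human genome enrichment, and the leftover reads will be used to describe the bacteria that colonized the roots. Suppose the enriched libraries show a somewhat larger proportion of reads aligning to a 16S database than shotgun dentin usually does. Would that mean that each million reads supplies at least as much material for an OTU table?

It would not, as we can see by following a read through the analysis.

Start with N sequenced reads, including duplicates. Alignment to a 16S database and duplicate removal leave S unique apparent 16S reads. OTU picking then accepts A of these. Only A enters the table. Define the apparent yield as P = 1,000,000 × S/N and the assignment rate as f = A/S. The usable yield is

Y = P × f = 1,000,000 × A/N.

A high P guarantees a high Y only if f holds up, and it does not. After the whole human genome capture workflow, f in dentin falls to about a quarter of its shotgun value or less. In calculus it roughly halves. The proportion aligning to 16S does not fall, and the cause of the drop in assignment is unknown. This behavior is known for well-preserved material after one MYbaits round, so other protocols need checking.

Now compare the two states of a library:

Y(captured)/Y(shotgun) = [P(captured)/P(shotgun)] × [f(captured)/f(shotgun)].

If the last factor is one quarter, P must quadruple to keep Y level. A modest rise would not be enough. Equally, a fall in f alone cannot prove a loss, since adding unassignable reads raises S and lowers f while leaving A untouched.

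We must therefore measure Y directly. Sequence a few libraries before and after enrichment, subsample to the same N, process them identically, and count S and A. If Y holds, the 16S count is merely inflated and no extra depth is needed. If Y falls, first try multiplying depth by Y(shotgun)/Y(captured), and confirm that A grows.

Finally, choose the rarefaction depth from A and compare the paired profiles at that depth, because the similar phylum proportions seen in calculus cannot be assumed for dentin. Use a spare unenriched aliquot for the bacteria if there is one, and otherwise budget from the captured Y.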